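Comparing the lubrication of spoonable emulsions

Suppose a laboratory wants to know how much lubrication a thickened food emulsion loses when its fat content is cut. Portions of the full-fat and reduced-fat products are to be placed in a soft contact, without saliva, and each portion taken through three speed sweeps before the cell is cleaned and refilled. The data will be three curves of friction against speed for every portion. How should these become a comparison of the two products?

The customary treatment is to discard the first sweep as running-in and average the rest, but this can remove most of the difference being sought. Friction can fall with each sweep on one loading, proportionally more in the reduced-fat product, so that the full-fat advantage nearly disappears. Pooling all three sweeps dilutes it. This behaviour is known in one family of sunflower-protein mayonnaises between glass and PDMS, and needs checking in other formulations.

The sample may be breaking down, or a lubricating layer may be forming on the surfaces. In either case, consecutive sweeps have different histories and are not independent replicates.

Save every sweep, and obtain replicates from fresh loadings. At each speed, average a product's first sweeps together, then its second sweeps, then its third. Compare the products within each sweep number. Also plot friction by sweep number and loading order, looking for changes in the gap or ranking.

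If sweeps agree within replicate scatter for every product, average them and count each loading once. If the drift returns with every loading, keep the first sweep and report all three separately.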